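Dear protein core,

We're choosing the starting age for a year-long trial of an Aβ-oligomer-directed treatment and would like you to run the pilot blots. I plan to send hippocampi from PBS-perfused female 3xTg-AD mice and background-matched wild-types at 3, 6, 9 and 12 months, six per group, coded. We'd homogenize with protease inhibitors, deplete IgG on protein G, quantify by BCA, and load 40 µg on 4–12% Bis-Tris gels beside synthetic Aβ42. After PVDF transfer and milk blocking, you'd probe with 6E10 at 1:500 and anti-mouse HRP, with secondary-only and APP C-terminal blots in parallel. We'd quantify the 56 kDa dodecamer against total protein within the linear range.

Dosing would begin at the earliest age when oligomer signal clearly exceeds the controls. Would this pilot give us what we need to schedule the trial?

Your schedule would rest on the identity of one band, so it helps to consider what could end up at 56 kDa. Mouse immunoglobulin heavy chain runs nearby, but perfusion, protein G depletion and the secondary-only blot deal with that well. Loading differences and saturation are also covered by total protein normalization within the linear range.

That leaves the wild-type comparison. Would a band missing from those mice have to come from APP? The 3xTg-AD line also expresses human P301L tau, which migrates in this region, and none of your controls contains human tau without human APP. Reasoning only identifies that gap. There is limited experimental evidence from 6E10 blots that mice with mutant human tau and no human APP can give a band at about 55 kDa, indistinguishable by size from your dodecamer. Cross-reaction with tau is suspected but unproven, and it may not occur in every line.

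Before fixing a starting age, I would add one control sample: 40 µg of hippocampal lysate from a tau-only mouse such as rTg4510, matched for age and extraction. Include it on the 6E10 and secondary-only blots, and probe a duplicate for total human tau.

A band in that lane cannot be human Aβ. If it needs 6E10 and comigrates with tau, exclude the matching band from your oligomer measurement until it is identified. Don't subtract it, because tau levels differ between lines. A blank lane containing at least as much tau as your samples makes this explanation unlikely and supports continuing with the pilot. A blank lane with less tau settles nothing and needs repeating with a higher-expressing sample.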